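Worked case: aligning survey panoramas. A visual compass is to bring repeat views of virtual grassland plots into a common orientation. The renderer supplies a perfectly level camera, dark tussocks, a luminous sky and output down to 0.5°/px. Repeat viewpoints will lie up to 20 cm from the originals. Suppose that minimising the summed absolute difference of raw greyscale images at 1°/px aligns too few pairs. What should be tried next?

Camera tilt, the customary suspect, is excluded because the camera is level.

Consider instead how the score distributes its weight. Every difference counts in proportion to its size, whether or not it comes from a reliable part of the scene. Where one contrast dwarfs the others, it can dictate the fit, and any elaborate method that happens to suppress it will appear superior.

In these plots, the overwhelming contrast is between sky and vegetation. The compass probably lines up the outlines of nearby tussocks, whose bearings change most between viewpoints. Edges or wavelet details might well help, but both turn uniform sky into zeros. An analyst who went straight to them could abandon pixel intensities when only the sky needed attention.

The next trial should therefore be sky-adjusted pixels. Identify the sky with a renderer mask or a histogram threshold, and inspect the selection to ensure that it spares bright ground. Set it to zero in both images of each pair, retain all other intensities, and check that contrast with the terrain has fallen. Count errors above 22.5° as failures, and find the offset at which 10% of pairs fail. At 1°/px, tolerance can reach roughly a quarter of a metre, as good as edges and better than wavelets, though this rests on narrow simulation evidence and needs measuring for these plots.

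If more is needed, try wavelet details at 0.5°/px, since their benefit appears to lie in fine distant texture that blurring destroys. Keep them only if they outperform the sky-adjusted pixels.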